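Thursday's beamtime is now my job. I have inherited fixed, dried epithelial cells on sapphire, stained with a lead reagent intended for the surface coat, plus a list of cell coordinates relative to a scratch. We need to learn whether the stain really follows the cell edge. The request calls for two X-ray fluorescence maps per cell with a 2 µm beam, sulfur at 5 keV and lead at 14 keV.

I should take all the 14 keV maps first and leave 5 keV until the end. Starting with outlines is tempting, but these cells could shrink under the softer beam, fixed and dry though they are. A perfectly good surface stain would then seem to have penetrated. Registering on the scratch cannot restore a cell's shape.

The evidence is only qualitative, and other groups do not consistently see it. I will find out for our samples by photographing each cell at the start and finish and comparing lengths and widths.

I need a few unlisted cells for focusing and for finding the shortest workable sulfur dwell. I also need whole spectra from the lead scans, because their zinc signal may make the second scan unnecessary. Where I do run both, an edge mismatch above about 2 µm means I should trust the zinc or the first photograph.

Finally, lead's Mα emission will masquerade as sulfur. Where the maps coincide, I can subtract Pb Lα scaled with a sulfur-free standard. Elsewhere, I will trace phosphorus.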